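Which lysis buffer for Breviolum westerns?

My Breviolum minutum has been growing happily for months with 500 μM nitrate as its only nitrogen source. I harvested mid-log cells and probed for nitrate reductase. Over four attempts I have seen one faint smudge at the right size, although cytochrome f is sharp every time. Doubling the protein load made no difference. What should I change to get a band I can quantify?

Best answer: Change how you treat the cells before changing the buffer. Breviolum maintained on plentiful nitrate often shows little or no nitrate reductase (NR), so your lanes demonstrate neither a failed assay nor a lack of nitrate reduction. A tiny pool might support steady growth, though that explanation is untested. The strong band appears when starved cells get nitrate back.

1. Save a sample of your current cells. Move at least three exponentially growing cultures into nitrogen-free medium for four days.
2. Collect a depleted baseline from each, then split each into 500 μM nitrate, 500 μM ammonium and nitrogen-free medium. The last two show whether the response requires nitrate.
3. Keep ammonium out of the nitrate flasks. If it makes up half the nitrogen, expect to lose most of the signal.
4. Provide about 150 μmol photons per square metre per second, as induction is weaker in darkness.
5. Harvest after three and six hours and process immediately. The band can vanish within six hours of nitrate removal, so don't leave cells sitting in wash medium.
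6. Include purified plant NR and an induced extract on each gel. Subtract background, then divide the NR band near 110 kDa by cytochrome f near 32 kDa.

When both positive controls and the loading control work, an empty lane from your maintenance culture probably means low abundance. If the plant enzyme is blank, troubleshoot the blot. If it appears but induced cells show nothing, examine induction, extraction and antibody recognition. That is when another buffer becomes worth trying. Confirm any band by peptide competition or mass spectrometry.

These conditions rest on few strains, so pilot the timing until you get a low baseline and a repeatable rise. Don't verify induction by qPCR, because transcripts often stay flat. Antibodies also detect inactive NR, so conclusions about assimilation require activity or isotope measurements.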